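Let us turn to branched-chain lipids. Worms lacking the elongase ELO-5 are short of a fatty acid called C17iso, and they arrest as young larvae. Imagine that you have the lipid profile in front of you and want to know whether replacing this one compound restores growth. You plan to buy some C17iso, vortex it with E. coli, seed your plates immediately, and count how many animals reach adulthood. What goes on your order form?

The same fatty acid can succeed or fail as a supplement depending on its chemical form. When you add it to food at the last moment, a free acid may do nothing although its methyl ester rescues. We suspect that the ester crosses membranes better, but that has not been proved. So if you bought only the acid and saw arrested larvae, you might dismiss exactly the lipid they needed. Nor is the sodium salt a safe escape, because in buffer it becomes the same species.

Write down C17iso methyl ester, and use 100 µM. Multiply that by the volume of agar, then divide by your stock concentration. With 10 mL of agar and a 100 mM stock, you mix 10 µL into the bacteria and seed at once. Your controls get the same volume of solvent.

Now, the case against the free acid rests mainly on arachidonate, so put both forms side by side if you want to know about C17iso. And before you believe any negative, wash the worms and measure what they took up.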